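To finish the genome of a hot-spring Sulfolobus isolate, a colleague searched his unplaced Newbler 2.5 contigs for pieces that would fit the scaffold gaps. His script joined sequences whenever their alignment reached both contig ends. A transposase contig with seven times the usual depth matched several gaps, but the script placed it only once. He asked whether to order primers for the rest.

Accept correctly oriented local overlaps above about 95% identity, even where the transposase contig's tip fails to align. That contig pools several loci, and its tip can continue into the flank of just one, so the script rejects true bridges elsewhere. Inspect each alignment, since no tip-length limit is established. Trim the disagreeing tip, keep the unique flank, and merge with each overlap counted once. Leaving the tip imports another locus's sequence, while concatenating duplicates the overlap. Check the fills against mate-pair distances before ordering primers.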